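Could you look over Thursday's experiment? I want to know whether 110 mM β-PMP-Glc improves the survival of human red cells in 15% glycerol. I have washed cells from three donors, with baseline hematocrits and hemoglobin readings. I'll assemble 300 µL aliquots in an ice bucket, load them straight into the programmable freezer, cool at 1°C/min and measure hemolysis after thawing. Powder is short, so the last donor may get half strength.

Keeping everything chilled and freezing promptly is customary, but it can leave this additive 10–20 percentage points below glycerol alone in intact cells. Give each mixed aliquot 10 minutes at room temperature first, and expect a gain of similar size. Stagger the additions, because waiting half an hour erodes the benefit.

Run fewer tubes at full strength, since 55 mM can also be worse than adding nothing.

Evidence for this timing is limited, so check 0, 5, 10 and 30 minutes, warm and iced, against identically handled glycerol controls.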